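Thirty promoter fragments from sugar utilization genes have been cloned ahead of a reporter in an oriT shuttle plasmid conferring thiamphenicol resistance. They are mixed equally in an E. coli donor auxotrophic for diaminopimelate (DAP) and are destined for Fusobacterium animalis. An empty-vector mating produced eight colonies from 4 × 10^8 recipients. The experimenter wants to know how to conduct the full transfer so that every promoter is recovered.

Each independent transconjugant begins with a rare event in which one recipient acquires one randomly drawn plasmid. With R recipients and efficiency e, the expected number of events is N = eR.

Among k equally common constructs, a particular one is missed with probability (1 − 1/k)^N, or approximately exp(−N/k). The chance of missing any is at most about k × exp(−N/k). Setting this to 0.05 gives N = k × ln(20k), so R = k × ln(20k)/e.

Thirty promoters therefore require about 192 events. Untreated efficiency normally lies between 10^-8 and 10^-7. Here it is 2 × 10^-8, making R nearly 10 billion.

Raising e lowers R in proportion. Heat is the obvious candidate, but 15 minutes at 42°C cannot be counted on in this species. Ethanol can multiply e by about four, bringing R to around 2.4 billion viable cells, before allowing extra for siblings and pool imbalance. This leads to the following procedure.

1. Culture the donor for 9 hours, and the recipient anaerobically for 6 hours in tryptic soy broth containing 5 µg/mL hemin and 1 µg/mL menadione.
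2. Collect both at 3,500 × g for 5 minutes and wash without antibiotics.
3. Treat the recipient alone with 12% (vol/vol) ethanol for 15 minutes, then wash it.
4. Combine the parents in 1 mL of supplemented broth and spin at 1,500 × g for 5 minutes.
5. Mate anaerobically for 18 to 20 hours at 37°C on Columbia agar with hemin, menadione and 300 µM DAP.
6. Select anaerobically on 5 µg/mL thiamphenicol without DAP, and genotype to confirm all thirty.

The factor of four is provisional and may not carry over between strains. Because coverage depends on the product eR, killing recipients can cancel a rise in e. Measure survival and total transconjugants in replicated treated and untreated portions, and soften the exposure if survival is poor.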